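Whenever detection takes one more step than the activity itself, some real activity can go unrecorded. Two examples turned up in this week's reading.

Enzyme domains that activate amino acids are screened by an isotope exchange that works only if the reaction reverses. A good domain may show nothing, probably because it runs almost entirely forwards. Trapping the forward product can reveal it.

Plant surveys detect viruses by sequencing the small RNAs that the host makes from them. A heavily infected pool can look clean, perhaps because that host response is weak. Testing directly for viral RNA by RT-PCR catches missed infections.

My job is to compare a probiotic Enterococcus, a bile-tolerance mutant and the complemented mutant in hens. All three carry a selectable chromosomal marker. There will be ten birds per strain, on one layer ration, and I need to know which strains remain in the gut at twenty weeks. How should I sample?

My instinct is to culture droppings, but that adds a step: the bacteria have to come out in countable numbers. Like a domain that won't reverse or a plant that makes few fragments, a hen that sheds little would be scored negative. I could overstate the defect and reject a successful complementation.

In mice, enterobacteria can stay in the intestine through months of blank fecal cultures, and a complement that has disappeared from feces can reach wild-type loads inside. Nobody knows why, so I can only suspect it in hens. Unlike the enzyme and plant workers, I should change the sample and keep the assay.

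I'll necropsy every bird at twenty weeks, including those with negative droppings. I'll plate a final dropping and, separately, weighed contents of the upper small intestine, ileum, ceca and colon. Paired counts should expose any hidden carriage, and the segments will decide persistence and rescue.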